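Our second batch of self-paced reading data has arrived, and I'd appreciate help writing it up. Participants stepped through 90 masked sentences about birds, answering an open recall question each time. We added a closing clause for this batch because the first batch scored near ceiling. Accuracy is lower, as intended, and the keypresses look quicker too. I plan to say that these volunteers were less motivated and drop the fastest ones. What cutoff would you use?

Blaming motivation could mistake an effect of your materials for a fault in your volunteers. Extending sentences can shorten reading times on unchanged words by roughly 25% while lowering recall, even with a question on every trial. Words well before the new clause are affected, so a cutoff based on batch one could discard attentive readers.

Most importantly, compare experimental conditions only at equal total length. Then examine the batch difference:

1. Using shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), plus supported random slopes. Standardize trial and code short −0.5, long +0.5. Do not residualize within readers, which would erase the difference.
2. Report 100 × (exp(b) − 1) for length coefficient b, and verify the result without formerly final words.
3. Fit a logistic mixed model, correct ~ length * trial + (1 | participant) + (1 | item). Acceleration with improving recall suggests learning, whereas acceleration with deteriorating recall suggests disengagement.

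Successive batches cannot prove that length is the cause, and the expected size is itself provisional. Confirm it by assigning new readers to the two versions at random.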